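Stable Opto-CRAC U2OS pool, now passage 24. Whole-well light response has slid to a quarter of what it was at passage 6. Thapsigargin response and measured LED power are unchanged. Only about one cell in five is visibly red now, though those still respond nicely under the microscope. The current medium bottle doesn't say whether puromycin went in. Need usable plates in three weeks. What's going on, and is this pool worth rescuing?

Non-expressing cells have probably taken over, through silencing or outgrowth, perhaps without puromycin. One in five red fits a quarter of the signal. The pool is rescuable, but an early vial is safer.

1. Thaw your earliest vial now and add fresh puromycin after recovery, at your established dose (typically 1 to 2 µg/mL). Three weeks should be enough.
2. Reselect the current pool in parallel. If the dark cells die within a week, selection had lapsed. If they survive, they're resistant without expressing.
3. If they survive, or you have no vial, sort for moderately red cells by the end of week one.

Check the red fraction and run a test plate in week two. Freeze plenty, and replace cultures after about ten passages.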